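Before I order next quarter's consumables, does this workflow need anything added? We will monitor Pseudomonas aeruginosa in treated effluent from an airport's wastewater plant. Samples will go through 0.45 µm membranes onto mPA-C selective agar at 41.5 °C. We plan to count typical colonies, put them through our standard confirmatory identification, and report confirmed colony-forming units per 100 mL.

Your workflow can stand as written. The case that calls for an added step is treated effluent filtered onto RAPID'P. aeruginosa agar at 41.5 °C. On that medium, roughly a quarter of the blue, green or brown membrane colonies cannot grow again when streaked directly on the same agar. Nearly all of those are other organisms, so restreaking is a useful way to weed out false positives.

You are using mPA-C, where restreaking makes no difference. It would take more plates and more time without improving your count. Your confirmatory identification already does the work of separating P. aeruginosa from colonies that resemble it.

Read the membranes by the normal mPA-C criteria and confirm as you usually would. Multiply the typical colony count by the fraction of tested colonies that are confirmed, divide by the millilitres filtered, and multiply by 100. Order your usual membranes, agar and confirmation supplies, and start monitoring.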